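It is tempting to conclude that if rats exhale almost none of a radiolabelled compound, mice won't either. Yet mice can breathe out a substantial share as carbon dioxide, especially after a low skin dose, for unknown reasons. An absorption estimate that ignores their breath then comes out too low.

The general difficulty is that a rule omits whatever was negligible where it was established. Applied elsewhere, it goes on treating that process as negligible.

**Exercise**

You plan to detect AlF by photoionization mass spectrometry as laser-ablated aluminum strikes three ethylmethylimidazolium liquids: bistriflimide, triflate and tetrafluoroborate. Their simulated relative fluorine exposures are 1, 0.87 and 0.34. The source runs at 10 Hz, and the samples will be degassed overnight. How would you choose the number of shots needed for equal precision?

**Solution**

The available numbers describe just one property of three chemically different samples. Converting them into signals with a single factor assumes that everything else stays as it is in the reference. Bistriflimide corresponds to the rat, the other liquids to the mouse, and any competing reaction to the uncounted breath. The shared feature is the extrapolation, with no common mechanism implied. Here it would probably leave triflate lost in noise and waste shots on tetrafluoroborate. Since you have no identified loss to trap, you must calibrate the yield itself.

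Those directions are known from fluorescence detection, where anion identity changes AlF yield more than tenfold. Triflate returns 0.07–0.10 of the bistriflimide signal, even when its CF₃ groups are similarly exposed, and tetrafluoroborate returns 0.9–1.3. Treat these as provisional on a different instrument. Run each liquid alternately with bistriflimide at one high fluence to obtain its ratio r. Then multiply the reference shot count by 1/r for signal shot noise, or 1/r² for dominant background. If triflate comes out at 0.07, give it about 14 or 200 times as many shots, respectively.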